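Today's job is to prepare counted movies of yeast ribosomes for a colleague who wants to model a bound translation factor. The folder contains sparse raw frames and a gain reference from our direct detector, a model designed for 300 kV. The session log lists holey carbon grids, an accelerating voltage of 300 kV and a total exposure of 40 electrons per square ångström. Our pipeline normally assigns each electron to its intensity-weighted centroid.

Is there any reason to change the counting? Centroids become a problem when this sort of sensor runs at 120–200 kV. Large events are then more common, and their weak tails, probably backscatter, displace the centroid, so it pays to spread their counts evenly. This session ran at 300 kV, the voltage the sensor was made for. Special handling would gain little, and spreading every event would make things worse. I will gain-correct, threshold, group connected pixels and take sub-pixel centroids as usual, then move on to motion correction.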